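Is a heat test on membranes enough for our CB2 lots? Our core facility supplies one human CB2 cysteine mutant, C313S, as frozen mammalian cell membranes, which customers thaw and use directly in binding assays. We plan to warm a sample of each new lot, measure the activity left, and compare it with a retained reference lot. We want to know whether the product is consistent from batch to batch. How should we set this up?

Your membrane test is the right one. This mutant does cause trouble when someone uses its behaviour in membranes to predict how it will fare after purification. It lacks CB2's palmitoylated tail cysteine, and although it looks much like wild type in membranes, it is strongly destabilized in Façade-TEG with cholesteryl hemisuccinate. Anyone selecting a construct for that detergent needs to rank the candidates there.

You are comparing lots of a single construct, and your customers use the membranes themselves. The material you test is therefore the material they depend on. Set it up as follows.

1. Thaw the new lot and the reference together, and dilute them to the same membrane protein concentration in the same buffer. If a ligand is present during heating, keep its identity and concentration fixed.
2. Leave replicate portions of both on ice. These provide the starting activity, which is worth recording in its own right because lots can differ in receptor content.
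3. Heat the other portions side by side, using the same volumes, tubes and schedule on every occasion. Transfer samples to ice at the scheduled times.
4. Assay heated and unheated portions together. For a binding readout, subtract nonspecific binding from total binding for each sample.
5. Divide the specific binding after heating by the unheated value for the same lot. This gives the fraction retained and separates heat tolerance from the amount of receptor present.
6. Compare the new curve with the reference curve, taking replicate scatter into account, and apply your facility's usual acceptance criteria.

Describe the measurement on the certificate as activity retained in membranes after heating. Purifying each lot would spend time and material on a form of the receptor that you do not supply, so release your lots on the membrane results.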